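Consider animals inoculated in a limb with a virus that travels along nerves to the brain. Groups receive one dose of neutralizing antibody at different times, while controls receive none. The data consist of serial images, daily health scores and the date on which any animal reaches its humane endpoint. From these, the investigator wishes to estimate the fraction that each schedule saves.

Counting healthy animals once controls die is customary, but it merges two outcomes. Antibody can suppress virus without the host, even an immunocompetent one, gaining control. Therefore, healthy fraction = protected fraction + fraction yet to relapse. Both can scan clear, and the last term shrinks only with time. Since rebound can come two to three weeks after dosing, and death over two months after infection, count after months of observation. Earlier dosing usually wins, but findings vary across laboratories, so check relapse and final survival for every schedule.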